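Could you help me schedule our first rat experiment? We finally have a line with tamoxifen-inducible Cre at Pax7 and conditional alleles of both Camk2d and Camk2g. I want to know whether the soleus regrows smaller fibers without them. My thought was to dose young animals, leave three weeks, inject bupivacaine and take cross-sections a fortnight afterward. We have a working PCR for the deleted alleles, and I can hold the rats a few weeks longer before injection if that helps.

Spend the extra time on a full round of regeneration. In mice, CaMKII seems able to outlast its genes by at least three months in nondividing satellite cells, and the existing fibers are never recombined. Your rats could therefore begin healing with plenty of kinase, even after a longer wait.

That observation is preliminary and may not transfer, so first pilot your dosing and blot freshly isolated satellite cells. If the kinase has gone, keep your plan. Otherwise, proceed this way in mutants and Cre-only rats alike.

Damage the soleus once to make the cells divide and dilute their supply. Let it rebuild completely, starting with eight weeks as your estimate. From spare animals, collect baseline fiber sizes and Pax7 counts, and blot myoblasts from the repaired muscle. Your PCR cannot replace that blot. When it shows depletion, damage the same soleus again and take your main sections at day 14.

Budget six to eight rats per group initially, since the size deficit may be only a tenth or so. Any deficit could originate in fibers as well as stem cells.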